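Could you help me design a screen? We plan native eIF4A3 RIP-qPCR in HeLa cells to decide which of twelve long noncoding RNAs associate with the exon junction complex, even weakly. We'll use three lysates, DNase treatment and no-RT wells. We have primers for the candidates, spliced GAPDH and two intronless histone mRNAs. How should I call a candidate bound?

Genomic DNA is the usual concern, but your DNase step and no-RT wells cover that. I'd think harder about what will represent zero. A comparator chosen because it ought to do nothing may have activity of its own, which then gets counted as background. In some leukaemia lines, for unknown reasons, the "inactive" control compound PIR3.5 kills more cells than the kinase inhibitor it accompanies.

Your tempting zeros are the histone mRNAs, since splicing deposits the complex. If they are enriched threefold, a candidate also enriched threefold would be discarded as unbound.

Intronless mRNAs can't be assumed negative: as a class, they crosslink to eIF4A3 and Casc3 above control levels. Labs differ, and some transcripts look negative in qualitative assays, so test yours. Split each lysate into input, eIF4A3 IP and an IP with an equal amount of matched IgG. For each amplicon, divide specific by control percent input, and look for log ratios consistently above zero. Confirm hits by a fall in recovery after eIF4A3 depletion. Treat the histone mRNAs as weakly bound comparisons unless they sit near IgG and are unaffected by depletion.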